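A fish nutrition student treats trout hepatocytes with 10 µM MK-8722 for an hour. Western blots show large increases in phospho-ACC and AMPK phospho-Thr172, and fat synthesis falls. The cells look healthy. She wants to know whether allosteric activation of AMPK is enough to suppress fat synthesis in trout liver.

**1. Do these results answer her question?**

No. This much MK-8722 can impair mitochondria, even in healthy-looking cells, raising AMP and activating AMPK indirectly.

**2. How should she choose a dose?**

She should titrate from 0.1 to 10 µM, then remeasure fat synthesis at the lowest concentration giving strong phospho-ACC with Thr172 near baseline. Expect around 1 µM or less, although trout may differ from mammals.

**3. What if Thr172 keeps rising after phospho-ACC levels off?**

That suggests energy stress without proving it. She should stay below those doses and check respiration.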